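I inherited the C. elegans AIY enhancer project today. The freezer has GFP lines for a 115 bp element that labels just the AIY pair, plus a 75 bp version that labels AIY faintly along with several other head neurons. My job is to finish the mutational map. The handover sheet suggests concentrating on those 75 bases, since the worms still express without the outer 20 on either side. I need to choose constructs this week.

Those extra head neurons matter. The short piece may reach AIY through broad activity, so I cannot infer that the full element tolerates changes to its ends. The same core could go dark between replaced flanks, where spacing and junctions differ.

I'll delete each end and both, make matching substitutions that keep 115 bp, and score AIY and other neurons separately against the intact element. Any silence needs a second replacement and several independent, marker-positive lines. There is little evidence on how common this is, so I'll test it directly.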